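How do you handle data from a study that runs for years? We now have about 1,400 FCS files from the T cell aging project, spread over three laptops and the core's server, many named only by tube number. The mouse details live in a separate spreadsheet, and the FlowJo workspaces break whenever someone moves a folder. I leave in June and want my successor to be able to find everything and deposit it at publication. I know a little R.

I'd build one backed-up archive on institutional storage, with a manifest linking every file to its mouse.

- Copy everything there, preserving folders and filenames, and make the raw files read-only.
- In R, use tools::md5sum to find duplicates and flowCore::read.FCSheader to extract dates, tube names and channels.
- Make a CSV with one row per file, adding mouse ID, tissue, panel and compensation controls, then join your spreadsheet. Resolve ambiguous tubes first, since only you can.
- Reconnect each FlowJo workspace and save it as an ACS archive, which bundles the analysis with its data.
- Write a README following MIFlowCyt, ready for deposition in ImmPort or Zenodo.

By May, have a colleague reproduce one figure unaided, and fix whatever stops them.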